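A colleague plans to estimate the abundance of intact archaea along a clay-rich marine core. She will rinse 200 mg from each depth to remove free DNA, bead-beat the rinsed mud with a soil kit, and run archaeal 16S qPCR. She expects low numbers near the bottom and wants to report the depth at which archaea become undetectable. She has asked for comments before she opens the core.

A hasty profile could mark a depth as empty when the extraction had simply recovered too little. With freshly added bacteria in soil, compost, sludge and sediment, lysing the washed sample whole yields less intracellular DNA on average than separating the cells first. Whether native archaea in marine clay behave that way is unknown, since they may be harder to wash off. Labs also disagree about the gain, so she has grounds for a pilot before changing anything.

She should try the sediment procedure, which leaves the solids out. The alternative used for soil, with different washes and the solids returned, recovers below 1% in one alkaline sediment poor in organic matter. Binding of released DNA to particles is only a possible explanation, so clay content cannot settle the choice for her.

1. She should combine 200 mg of mud with 800 µL of 0.12 M Na2HPO4 at pH 8 and 50 mg of acid-washed polyvinylpolypyrrolidone.
2. She should mix for 5 minutes, chill on ice for 3, and mix for another 5.
3. A 10-minute spin at 500×g and 4 °C gives the first supernatant. Two further rounds, each with 400 µL of buffer, give the others.
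4. The pooled supernatants are spun for 30 minutes at 10,000×g and 4 °C, and the pellet alone is bead-beaten.

At one shallow and one deep horizon, she should run this in triplicate beside pellets lysed with their solids and her own rinsed, whole-lysed mud. Her rinse should stay, or free DNA would flatter the usual method. Native archaeal 16S qPCR, with a dilution to test for inhibition, provides the comparison. The cells-only route lets through a few percent of free DNA, which deserves attention if its lead is slim.

If a separated version clearly yields more, she should process the core with the better one. Otherwise, her original plan should go ahead.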